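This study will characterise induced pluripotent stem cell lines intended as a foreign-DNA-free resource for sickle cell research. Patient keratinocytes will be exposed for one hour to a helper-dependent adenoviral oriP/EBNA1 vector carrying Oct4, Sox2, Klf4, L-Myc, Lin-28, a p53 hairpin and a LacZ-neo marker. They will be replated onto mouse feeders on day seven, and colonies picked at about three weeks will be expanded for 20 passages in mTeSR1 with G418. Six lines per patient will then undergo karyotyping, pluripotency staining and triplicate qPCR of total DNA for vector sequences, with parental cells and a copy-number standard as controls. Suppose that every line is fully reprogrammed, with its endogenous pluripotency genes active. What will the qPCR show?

A helper-dependent adenoviral vector rarely integrates, and oriP/EBNA1 episomes are normally lost from dividing cells at roughly a few per cent per generation. Once the endogenous pluripotency genes are active, the cells no longer need the reprogramming factors. Twenty passages, amounting to very roughly 60 or more doublings, would ordinarily give many lines time to lose the vector.

Here, however, the expansion medium contains G418, and the neo gene that confers resistance is on the vector. A cell that loses the vector also loses its resistance and is killed as the remaining enzyme decays. Full reprogramming does nothing to relieve that requirement. The culture therefore continuously selects for cells that keep the episome, or for rare cells that have integrated a neo-containing piece of it.

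Vector-free cells could only take over if the G418 were ineffective. Human pluripotent cells are sensitive to it at ordinary selection doses, so survival through 20 passages without neo is very unlikely. Colonies that had already lost the vector when picked would die early, leaving the six established lines per patient drawn from those that retained it. Silencing of the reprogramming genes would not make them negative, because qPCR detects the DNA whether or not it is expressed. Normal karyotypes and pluripotency staining would not reveal the problem either.

The qPCR should therefore detect vector in essentially every surviving line, probably at around one to several copies per cell, with parental cells negative. A line with only an integrated fragment could be positive for neo but negative for other regions, and total-DNA qPCR alone cannot distinguish episomes from integration. These lines would not be free of foreign DNA. G418 should be omitted during expansion, or withdrawn for roughly 10 to 20 passages, followed by subcloning and qPCR across several vector regions. Subclones that are negative throughout and have regained G418 sensitivity are the ones to bank.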